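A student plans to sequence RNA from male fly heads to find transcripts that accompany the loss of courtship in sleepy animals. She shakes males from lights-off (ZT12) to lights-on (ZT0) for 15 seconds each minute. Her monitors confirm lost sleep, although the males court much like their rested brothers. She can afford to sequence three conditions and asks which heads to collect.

**1. Will her current treatment supply the right heads?**

No. These males lack the deficit she wants to explain, as expected after ZT12-ZT0. Courtship falls when the 12 hours run from ZT16 to ZT4, and falls severely after 16 hours. She should switch to ZT12-ZT4 at her present rate.

**2. Which other two conditions should she sequence?**

She needs undisturbed males and males shaken over ZT20-ZT4 for 30 seconds each minute, all collected together. Both shaken groups receive four hours of agitation, since 16 × 15/60 = 8 × 30/60. Transcripts changing equally in both may reflect mechanical stress. Those distinguishing the 16-hour group from both others are her best candidates.

**3. What should she confirm before paying for libraries?**

These schedules have little testing across strains, so she should verify in siblings that the eight-hour group courts much more than the 16-hour group. The latter should still walk and should show rebound, sleeping more than during the same hours before treatment.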